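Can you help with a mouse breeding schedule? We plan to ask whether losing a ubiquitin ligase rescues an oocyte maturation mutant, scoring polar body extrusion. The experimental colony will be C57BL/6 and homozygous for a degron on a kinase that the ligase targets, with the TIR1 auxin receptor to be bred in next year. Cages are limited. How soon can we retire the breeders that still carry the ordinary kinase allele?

Retiring them would fix an engineered component of your pathway throughout the colony. A protein carrying extra sequence may accumulate poorly before anyone triggers its removal. Because genotypes differ in how much of it they need, the effect can pass unnoticed in controls and still change a mutant.

If reduced kinase helps your mutant oocytes mature, you could ascribe the rescue wholly to ligase loss, having discarded the animals that would reveal otherwise. Whether this kinase is reduced needs testing. The precedent is yeast Ndt80, which a degron can deplete around tenfold without TIR1, leaving normal meiosis largely intact while rescuing many mutant cells.

Keep those breeders until two checks are finished. As soon as females are available, compare the kinase in stage-matched tagged and untagged oocytes, using an antibody against the kinase itself. Meanwhile, breed wild type, each single mutant and the double with each kinase allele, giving the first cages to untagged doubles and tagged maturation mutants. Compare double with single within each background, counting females as replicates. Retire the breeders only if protein levels and mutant phenotypes both agree. Otherwise, run the rescue experiment in the untagged line.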